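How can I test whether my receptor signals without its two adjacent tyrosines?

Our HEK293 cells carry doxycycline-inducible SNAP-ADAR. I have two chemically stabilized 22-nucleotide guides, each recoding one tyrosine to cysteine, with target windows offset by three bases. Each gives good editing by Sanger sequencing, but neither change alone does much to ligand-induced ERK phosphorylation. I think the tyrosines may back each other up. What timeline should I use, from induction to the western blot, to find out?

**Best answer**

Put both existing guides in the same transfection mix. Their shared footprint may tempt you to deliver them on different days or order one guide for both codons. However, short SNAP-ADAR guides appear to bind, edit and leave. The edit remains, and the transcript becomes available to the other guide. Resistance to nucleases does not imply lasting occupancy. Staggering adds time during which the first edit can fade.

1. Induce the editor 24 hours ahead and maintain induction.
2. Reverse-transfect both guides at their validated doses. A reasonable start is 2 pmol each in 150 µL for 50,000 cells in a 96-well plate, scaled up for blots. Avoid a large excess, since guides attach covalently to a shared enzyme pool.
3. Include each guide separately, filling to the same total dose with a non-overlapping guide that also recruits the enzyme. Add an unedited control for the signaling assay.
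4. Transfect again at 48 hours and add ligand at about 72 hours. Old receptor needs time to turn over, while editing declines after about three days in rapidly dividing cells. This timing comes from single guides, so adjust it to your protein.
5. Harvest RNA from parallel wells. Sequester residual guides with complementary DNA before reverse transcription, then calculate G/(A+G) from each site's Sanger peak heights.
6. If editing drops with any partner, titrate the dose. Try staggering or redesign only if the drop is specific to the overlapping pair.

Before interpreting the blot, remember that yields p and q allow a doubly edited fraction between max(0, p+q−1) and min(p, q), or pq under independence. Two independent yields of one half leave three quarters of transcripts encoding at least one tyrosine, so persistent signaling would not refute redundancy. Sequence individual amplicons to measure that fraction.

Direct evidence for overlapping pairs is thin, so keep the controls in step 3.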